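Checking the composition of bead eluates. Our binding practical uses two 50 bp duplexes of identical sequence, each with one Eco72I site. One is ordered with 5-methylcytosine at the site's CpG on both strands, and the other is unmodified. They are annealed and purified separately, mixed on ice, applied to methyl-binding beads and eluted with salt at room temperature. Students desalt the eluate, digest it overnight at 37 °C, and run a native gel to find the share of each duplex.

A hasty result would overstate the methylated share if leftover salt had kept the digest from finishing. With that checked, the gel can be read directly.

More calibration is needed when molecules may carry a methyl group on only one strand, because Eco72I can cut roughly half of those overnight. Here, each duplex was annealed separately and the mixture was never melted, so the sites are methylated on both strands or on neither.

1. Digest each starting duplex alongside the eluate, matching the buffer, time and units per pmol. The unmodified duplex should be completely cut and the methylated one almost untouched, which shows that the enzyme distinguishes them.
2. Add unmodified duplex to a spare portion of eluate and digest it at the same units per pmol. Complete cutting of the added DNA rules out inhibition.
3. Divide the combined product signal by the total signal in the eluate lane, so that loading differences cancel.
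4. Report that fraction as unmethylated and the remainder as fully methylated, since these are the only two species present.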